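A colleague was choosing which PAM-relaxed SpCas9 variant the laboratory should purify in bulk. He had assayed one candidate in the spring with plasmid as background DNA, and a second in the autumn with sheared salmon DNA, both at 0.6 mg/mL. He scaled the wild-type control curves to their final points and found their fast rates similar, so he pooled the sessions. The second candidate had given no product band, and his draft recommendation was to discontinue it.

Matching control rates is a common way to justify pooling, but scaling those controls concealed their yields. Sheared genomic DNA can slash wild-type amplitude at nearly the rate seen with equal plasmid mass, and can silence relaxed variants. The rejected candidate may simply have faced a harsher test.

He should replot the controls as fractions of total target, then test both candidates with each DNA at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL. The choice should rest on freely fitted amplitudes and rates in one shared background, at a dose where both give product.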